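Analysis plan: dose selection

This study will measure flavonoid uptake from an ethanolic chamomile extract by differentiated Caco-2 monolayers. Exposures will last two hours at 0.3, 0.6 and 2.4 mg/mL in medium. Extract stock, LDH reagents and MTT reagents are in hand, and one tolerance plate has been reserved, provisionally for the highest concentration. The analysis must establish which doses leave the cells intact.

The plate will instead cover seven twofold dilutions from 2.4 mg/mL at constant ethanol, because a precipitating top dose can appear harmless while doses four to eight times lower cause leakage. Whether chamomile behaves this way is unknown.

Two-hour LDH release will equal 100 × (treated − vehicle) / (lysis − vehicle). Only tested doses below the lowest exceeding 10% will qualify. Neither recovery at higher doses nor normal MTT, which may lag, will reverse a failure. Cell-free mixtures will be read at 370 nm before and after gentle centrifugation, with rising percentage loss interpreted as precipitation.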